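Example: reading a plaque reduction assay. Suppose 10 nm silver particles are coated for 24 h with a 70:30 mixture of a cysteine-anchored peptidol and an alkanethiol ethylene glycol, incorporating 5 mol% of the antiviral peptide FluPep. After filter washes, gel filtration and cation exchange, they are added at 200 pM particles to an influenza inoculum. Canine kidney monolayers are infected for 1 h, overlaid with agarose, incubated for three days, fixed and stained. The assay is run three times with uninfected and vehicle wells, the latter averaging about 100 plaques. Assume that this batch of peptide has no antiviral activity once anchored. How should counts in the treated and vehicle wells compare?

Each plaque records an infectious unit that survived in the inoculum, entered a cell and spread under the agarose. With anchored peptide inactive, a lower count requires something else to interrupt that sequence.

The peptide can end up anchored, washed away or carried along free. Assuming roughly a thousand ligands per particle, the dose contains about 10 nM anchored peptide. Free FluPep is potent, so appreciable carryover could matter, and cation exchange alone might retain it alongside the particles. However, filter washes and gel filtration first remove most unbound material, while the thiol anchor limits later release. Active carryover is possible but unlikely to dominate.

The silver can remain metallic or dissolve. A 10 nm core contains roughly 30,000 atoms, so 200 pM represents about 6 μM silver, or 0.7 μg/mL. Extensive dissolution could affect cells or virus, but washing removes previously dissolved silver, the dense shell slows further release, and chloride and medium components bind much of what escapes. Most particles also leave if the inoculum is removed before overlay. Uninfected wells reveal silver toxicity only if they receive particles too.

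The virus could instead adhere to the particles, which greatly outnumber it. Yet the metal is covered by a largely neutral, protein-resistant coat, and any inhibition through the exposed peptide is excluded by the assumption. Virus should therefore attach, spread and leave stainable monolayers with plaques as usual.

Treated wells should show about the same count as vehicle wells, roughly 100 plaques, with counting scatter of around ten per well and no consistent reduction.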